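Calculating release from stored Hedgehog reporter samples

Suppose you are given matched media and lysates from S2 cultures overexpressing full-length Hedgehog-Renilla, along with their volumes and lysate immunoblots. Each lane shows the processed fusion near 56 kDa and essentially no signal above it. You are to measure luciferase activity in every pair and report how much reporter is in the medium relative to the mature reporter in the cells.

1. Note what the lysates contain. When S2 cells overexpress this fusion in unsupplemented medium, cholesterol limits cleavage, which is why such cultures are given cholesterol throughout expression at a shared dose. Any remaining precursor adds light to the lysate and makes release look low. These blots show essentially no precursor, so the ordinary ratio answers the question.

2. Read each medium and lysate within the instrument's linear range, and subtract the matching blank. Background would otherwise distort the weaker readings.

3. Scale each reading to the full volume of its sample. Media and lysates usually have different volumes, so equal aliquots represent different shares of a culture.

4. Calculate R = medium activity/lysate activity for each pair. With equally luminescent precursor present, you would divide R by the processed fraction, f = processed/(processed + precursor). Here f is effectively 1, and the division changes nothing.

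5. Summarize the replicate cultures and report plain R as release relative to mature cellular protein.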